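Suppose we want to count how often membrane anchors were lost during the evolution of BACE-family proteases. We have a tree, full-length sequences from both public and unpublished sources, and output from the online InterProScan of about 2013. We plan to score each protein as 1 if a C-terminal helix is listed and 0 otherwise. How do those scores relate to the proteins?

A helix reaches our table only if it is predictable from the sequence and the service reports it. Let H be 1 when direct prediction finds the anchor, and let R be the reported score. Simple counting assumes that R = H.

Hands-on use with this family supplies another term: that version omits terminal helices from exact UniProt matches. Let U be 1 for such a match and 0 otherwise. We should then expect

R = H × (1 − U).

When U is 0, the report gives us H. When U is 1, the report is 0 whatever H may be. Each anchored protein in that second group can thus put a false loss on the tree.

The equation offers two solutions. We can obtain H itself by running TMHMM and SignalP directly. Or we can set U to 0 by changing one residue in a working copy and resubmitting. To preserve H, make the change conservative and keep it away from termini and hydrophobic segments. Record it, and keep the original for tree building.

Rescore every zero with U = 1 by either route, and count losses from the corrected scores.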